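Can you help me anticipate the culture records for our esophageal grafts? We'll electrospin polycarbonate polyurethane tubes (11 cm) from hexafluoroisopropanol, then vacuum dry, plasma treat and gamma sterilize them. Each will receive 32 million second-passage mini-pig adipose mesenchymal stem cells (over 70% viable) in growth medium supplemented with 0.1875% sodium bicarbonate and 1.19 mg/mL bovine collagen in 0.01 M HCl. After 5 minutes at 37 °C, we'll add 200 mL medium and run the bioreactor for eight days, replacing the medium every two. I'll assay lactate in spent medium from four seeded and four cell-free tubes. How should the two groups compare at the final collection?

Let's start with what could leave us without living cells. Hexafluoroisopropanol is toxic, but it is volatile, the fibres are thin and vacuum dried, and what leaches out is diluted into repeated 200 mL changes. The collagen's acid contributes at most 10 mM against about 22 mM added bicarbonate, so it is buffered before we even dilute it. We would need to lose most of the cells to erase their lactate signal, and neither exposure is likely to do that.

Now we ask what else differs between the groups. Any serum brings its own lactate, roughly 1–2 mM at 10% fetal bovine serum, so our cell-free tubes need not read zero. With the same medium lot, volume and schedule, that background cancels. A few percent difference in evaporation would shift it by only about 0.1 mM or less.

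Against that, we seed at least 22 million viable cells. At a rough 0.1–0.5 pmol per cell per hour, they would add about 0.5–3 mM to 200 mL over 48 hours. Incomplete attachment would lower that, while proliferation would raise it. Because we replace the medium, the last sample mainly reflects days six to eight.

At the final collection, we should see clearly more lactate from the four seeded tubes, probably by around one to a few millimolar, while the four cell-free tubes stay near the fresh-medium value. That excess indicates metabolically active cells in the bioreactor, although it is not a direct count of those on the graft.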